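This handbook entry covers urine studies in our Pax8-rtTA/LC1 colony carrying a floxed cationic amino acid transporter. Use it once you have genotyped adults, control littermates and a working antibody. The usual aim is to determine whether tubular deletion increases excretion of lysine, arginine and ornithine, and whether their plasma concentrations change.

Renal transporter protein can persist for weeks after its mRNA has gone, especially in cortex. An early collection may therefore test a largely functional kidney.

1. Examine pilot kidneys at weeks two, four and five. Our default timing derives from just one transporter, and the booster's separate contribution is unknown.
2. Supply all mice with 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Match induction ages so that age cannot mimic a diet effect.
3. Begin isocaloric 18% and 40% casein groups by day 28, because normal intake may reveal little of the defect.
4. Use days 32–34 for metabolic cage training, with food available for 16 hours from lights-off to synchronize feeding.
5. Take urine on days 35–36, then plasma and kidneys. Assay every amino acid, since cooperating transporters may be affected even when plasma looks normal.
6. Immunoblot cortex and medulla membranes separately, as pooling obscures cortical leftovers. Aim for about 90% cortical depletion, calculated as 100 × (1 − normalized knockout signal/normalized control signal). Co-stain sections with B0AT1 to confirm loss in proximal tubules.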